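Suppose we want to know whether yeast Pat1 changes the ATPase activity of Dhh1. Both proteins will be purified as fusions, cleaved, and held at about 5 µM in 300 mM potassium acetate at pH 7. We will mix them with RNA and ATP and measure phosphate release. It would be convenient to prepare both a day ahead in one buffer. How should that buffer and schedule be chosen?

Start with what reaches the assay. Soluble protein equals total protein minus condensed protein, and both proteins condense below 1 µM in this buffer. An apparent lack of effect could therefore reflect missing Pat1.

The condensed share depends on the additive. Dhh1 condensates yield to NaCl, glycerol or arginine. Pat1 condensates yield to arginine but resist the others, judging from screening that leaves some doses open. A buffer that clears Dhh1 can thus fail for Pat1.

It also depends on age, since both need less arginine at one hour than at 24.

It follows that we should compare buffer, NaCl, glycerol and an arginine series at both ages, matching pH and protein concentration. We image, spin and use a gel to calculate recovery as supernatant divided by total.

Finally, soluble does not imply active. We assay Dhh1 ATPase and Pat1 RNA binding, with never-condensed protein in identical additives to expose inhibition.

We therefore treat on cleavage day, using salt or glycerol where it restores activity and otherwise the minimum effective arginine.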